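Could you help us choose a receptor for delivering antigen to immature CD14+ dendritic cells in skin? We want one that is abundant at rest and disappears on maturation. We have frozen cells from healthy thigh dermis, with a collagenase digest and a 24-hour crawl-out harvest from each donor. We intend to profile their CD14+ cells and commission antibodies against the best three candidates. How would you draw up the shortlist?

Most people would sort everything CD14+ and rank receptors by how far they fall. That could buy you three antibodies against macrophages. Digests contain non-autofluorescent CD14+CD1c− macrophages that rarely emigrate, so their receptors look downregulated beside the crawl-outs, which are essentially CD1c+ dendritic-like cells.

Here is what I would do instead.

1. Select viable CD45+HLA-DR+ singlets, excluding CD3+, CD19+, XCR1+ and autofluorescent events.
2. **Profile the CD14+CD1c+ fraction of each harvest.** Give each preparation fluorescence-minus-one controls and keep weakly CD1c+ cells. Try one vial first, as yields are low.
3. Profile the digest's CD14+CD1c− fraction alongside.
4. Rank receptors by their decline within double positives, demote those richer in macrophages, and confirm surface protein. Be wary of DC-SIGN, which should be absent from the surface of your fresh targets.

This division has not held in every lab, so test it on fresh skin before commissioning anything. Look for CD1c− cells retained in the dermis after migration, and make sure sorted ones do not gain CD1c over a day in culture.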